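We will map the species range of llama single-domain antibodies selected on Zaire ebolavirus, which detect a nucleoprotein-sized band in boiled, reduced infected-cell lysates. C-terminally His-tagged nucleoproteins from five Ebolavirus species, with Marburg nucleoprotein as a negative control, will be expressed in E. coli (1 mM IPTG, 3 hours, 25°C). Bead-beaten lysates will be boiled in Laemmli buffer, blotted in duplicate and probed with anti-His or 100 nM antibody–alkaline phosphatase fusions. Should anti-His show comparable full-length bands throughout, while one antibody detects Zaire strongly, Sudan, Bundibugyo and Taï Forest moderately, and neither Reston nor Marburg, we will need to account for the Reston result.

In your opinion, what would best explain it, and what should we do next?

A blot of boiled, reduced protein mainly displays linear stretches of sequence, along with any small domains that refold on the membrane. Single-domain antibodies recognise compact sites, so one or two substitutions at contact residues can weaken or abolish binding. Because the His tag is C-terminal, comparable anti-His bands of the expected size would establish that each nucleoprotein was fully translated and transferred in similar amounts.

Could the Reston result arise because E. coli does not add mammalian sugars? That would require the antibody to depend on a glycan, yet it would be binding bacterial Zaire nucleoprotein strongly and three other bacterial nucleoproteins moderately. All were made in the same host as Reston, so missing glycosylation does not explain the difference, and there is no need to repeat the panel in mammalian cells on that account.

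The best explanation is sequence divergence in the epitope. Sudan, Bundibugyo and Taï Forest probably retain most of the Zaire contacts, whereas Reston has lost or altered at least one important one. The negative Marburg lane fits its much greater divergence and argues against binding to the shared tag or to bacterial proteins.

Next, align the five Ebolavirus sequences and look for positions where Reston differs from all four recognised proteins. Blot overlapping Zaire fragments to locate the binding region, paying particular attention to the C-terminal half, which varies most between species. Then exchange that region, followed by individual candidate residues, between the Zaire and Reston recombinant proteins. Loss of binding in Zaire together with gain of binding in Reston would identify the determinant.

In the meantime, describe the antibody as recognising four of the five species tested, with Reston undetected by western blot at 100 nM.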